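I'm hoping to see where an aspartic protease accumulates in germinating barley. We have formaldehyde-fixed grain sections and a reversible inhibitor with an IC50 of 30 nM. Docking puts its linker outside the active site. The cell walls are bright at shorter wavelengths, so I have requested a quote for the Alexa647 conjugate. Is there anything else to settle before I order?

Settle binding before worrying about the walls. The dye becomes part of your inhibitor, even on an outward-facing linker, and can move its potency by two orders of magnitude. If you can order just one, get the rhodamine Alexa488. That is a tentative lead from BACE1, so compare the conjugate with unlabeled inhibitor in the same barley protease assay. Then test your fixed sections, with and without preincubation in 2 µM unlabeled inhibitor, because staining can succeed unfixed and fail after fixation. Let autofluorescence decide only among conjugates that pass both checks.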